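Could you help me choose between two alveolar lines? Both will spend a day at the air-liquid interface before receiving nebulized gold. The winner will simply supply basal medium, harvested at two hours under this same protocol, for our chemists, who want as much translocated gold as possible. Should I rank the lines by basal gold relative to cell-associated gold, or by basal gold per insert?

Use-dependent rankings need care when the score reflects more than the property of interest, because an incidental trait can pick the winner. Lines build surface liquid layers of different depths, and a deeper one probably delays crossing by diluting particles and lengthening their route. That can make an epithelium seem slow.

To mislead you, though, the delay must be blamed on the cells, and you are claiming nothing about them. A line that wins through having less liquid still gives your chemists more gold. Expose both equally, wash the undersides, move the inserts to fresh plates, and choose the line with more basal gold per insert at two hours.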